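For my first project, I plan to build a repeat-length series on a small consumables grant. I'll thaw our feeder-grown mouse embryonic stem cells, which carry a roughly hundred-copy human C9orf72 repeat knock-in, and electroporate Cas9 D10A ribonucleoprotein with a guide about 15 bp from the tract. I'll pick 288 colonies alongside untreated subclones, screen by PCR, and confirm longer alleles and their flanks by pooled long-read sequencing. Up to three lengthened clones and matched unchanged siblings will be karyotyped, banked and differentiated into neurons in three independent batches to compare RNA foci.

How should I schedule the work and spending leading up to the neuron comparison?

The schedule depends on whether the screen can see the clones you want. Much of the design is already sound. Untreated subclones reveal spontaneous instability, matched siblings control for electroporation and cloning, and sequencing the flanks should catch local rearrangements. The yield of expansions is uncertain, but 288 colonies is a reasonable attempt at three lines.

The main risk is that a hundred GGGGCC copies already make about 600 bases of pure GC, and longer tracts amplify progressively worse. A substantially expanded clone could give no product and be discarded as a failed well. Because nicking can continue after the first division, a colony may also be mixed, with its shortest allele dominating the PCR. If the primers recognise mouse sequence, feeders or an unmodified allele could supply a reassuring band regardless. Sequencing only the visibly longer products would recover none of these clones, and sequencing amplicons would carry the same bias. I can't predict where your PCR will stop working, but it could easily favour small gains that barely change RNA foci.

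Later instability matters too, although it is easier to manage, since early banking limits the passages over which lengths can drift.

I would spend the first three or four weeks, while the cells recover, testing a knock-in-specific PCR on parental DNA and on DNA with a known longer repeat, both alone and mixed. Then allow about a month to electroporate, pick, freeze replica plates and screen. Send blank or smeared wells that contain amplifiable DNA forward with the longer bands, and reserve money to sequence these candidates and their intended siblings without amplification, using Cas9 enrichment. Allow another four to six weeks for that, karyotyping and banking, and buy the differentiation and FISH reagents only once you have frozen lines with confirmed, clearly separated lengths.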